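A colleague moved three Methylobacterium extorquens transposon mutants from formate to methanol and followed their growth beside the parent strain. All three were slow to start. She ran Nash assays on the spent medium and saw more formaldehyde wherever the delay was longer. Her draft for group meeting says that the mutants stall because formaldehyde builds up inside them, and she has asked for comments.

The conclusion needs another measurement. A mutant that loses metabolites too readily can release several times more formaldehyde than its parent while staying normal inside and fully viable, so even a correlation with lag cannot establish buildup.

She should repeat the switch at an OD600 near 0.2 to obtain enough biomass, sampling every strain and counting colonies every two to three hours. Each time, she should promptly pellet 5 mL, remove all the medium for Nash and formate assays, and bead-beat the cells in a small, recorded volume of Tris-saline buffer. A Purpald assay on the cleared lysate, developed with periodate and read at 550 nm against fresh standards, gives its formaldehyde concentration. Multiplying by resuspension volume and dividing by total harvested cell volume gives the internal concentration.

An excess over the parent that coincides with falling viability would support her draft. Normal pools and steady viability, with abundant formaldehyde and formate outside, would suggest carbon loss. Either reading remains correlative, and each mutant needs its own verdict.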